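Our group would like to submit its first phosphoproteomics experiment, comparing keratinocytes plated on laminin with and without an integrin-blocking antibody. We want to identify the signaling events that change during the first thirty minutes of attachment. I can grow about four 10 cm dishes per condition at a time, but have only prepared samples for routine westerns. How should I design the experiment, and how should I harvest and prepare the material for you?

I'd compare blocking antibody with an isotype control at 10 and 30 minutes, using four independent cell preparations. That gives 16 samples, with two dishes per time point per condition in each batch.

The main trap is that blocked cells attach poorly, so discarding the floaters would compare different populations. Collect attached and unattached cells in both conditions.

1. Pilot the experiment by western for FAK pTyr397, and check yield. Aim for 0.5 mg of protein per sample, although 200 µg often suffices.
2. Withdraw growth factors for about four hours, detach, neutralize the trypsin and rest the cells in suspension for 45 minutes. Include azide-free antibody, typically 10 to 20 µg/mL, for the last 20 minutes.
3. Plate equal numbers on laminin, staggering dishes to keep timing exact.
4. Quickly pellet the floaters and rinse both fractions with cold PBS. Lyse and combine them in about 500 µL of fresh 8 M urea, 50 mM Tris pH 8, with protease and phosphatase inhibitors. Avoid heating, which causes carbamylation, and RIPA detergents, which interfere with mass spectrometry.
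5. Sonicate, clarify, measure protein by BCA and snap-freeze, keeping a western aliquot. Submit everything together on dry ice for digestion and enrichment.

Confirm the buffer with the facility before harvesting. Standard enrichment mostly recovers phosphoserine and phosphothreonine, so if tyrosine signaling is your priority, choose one time point and pool several milligrams for phosphotyrosine enrichment.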